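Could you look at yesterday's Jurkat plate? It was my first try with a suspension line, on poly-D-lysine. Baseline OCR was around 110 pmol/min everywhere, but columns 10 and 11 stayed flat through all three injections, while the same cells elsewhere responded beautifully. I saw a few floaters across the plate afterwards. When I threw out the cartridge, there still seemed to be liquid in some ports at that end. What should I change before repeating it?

Change how you load the ports, because columns 10 and 11 almost certainly never got their drugs. A normal baseline that survives even rotenone and antimycin A, with liquid left in the cartridge, points to failed injection. Detachment would give falling or erratic OCR, so a few floaters are no reason to change your coating or cell number.

These are the causes I'd consider, likeliest first:

- Ports were unevenly loaded or some were left empty. Injection is pneumatic, and air escapes through empty ports. Fill every port of each letter you use with the same volume, including background and unused wells, using medium where you don't need drug. Check column 12 particularly.
- Air was trapped during loading, or liquid clung high on the port walls. Use warm solutions and the loading guide, dispense smoothly to the first stop, and don't tap the cartridge, which can make ports leak. Typical volumes are 20, 22 and 25 µL for A, B and C, starting from 180 µL per well.
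- The cartridge sealed poorly against the injection manifold at that end. Check that it is undamaged, sits flat and is dry on top. This becomes the leading suspect if you're sure every port was filled properly.

Before repeating, look at yesterday's ECAR and raw oxygen traces. If those columns also lack the ECAR rise after oligomycin and any disturbance at the injection times, that supports failed delivery. You can exclude them and keep the rest, provided your controls are still represented.

On the next plate, spread each group across the columns, check the liquid levels by eye before starting, and photograph the ports before discarding the cartridge. If the same end fails again, run dyed medium through a spare cartridge over a cell-free plate, ideally using another lot. Dye retained in the same positions means it's time to ask Agilent to check the manifold.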